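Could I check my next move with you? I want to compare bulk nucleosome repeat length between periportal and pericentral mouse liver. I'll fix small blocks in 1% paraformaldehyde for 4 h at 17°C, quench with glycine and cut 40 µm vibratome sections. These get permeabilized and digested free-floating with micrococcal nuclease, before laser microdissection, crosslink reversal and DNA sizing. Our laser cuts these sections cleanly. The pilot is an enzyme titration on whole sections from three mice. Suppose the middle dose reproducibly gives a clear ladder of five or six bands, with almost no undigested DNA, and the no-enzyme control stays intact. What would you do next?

The first thing I'd ask of that ladder is whether it represents the full thickness of the section. If nuclease reached only the cut faces, the interior would contribute a mass of long DNA when you extracted the whole slice. You see almost none, so poor penetration is an unlikely worry, and neither zone can be escaping digestion wholesale. The intact no-enzyme control likewise argues against liver nucleases or crosslink reversal doing the cutting.

Next, could digested chromatin wash into the bath or wander between zones before you dissect? In unfixed tissue, short nucleosome chains certainly could. After four hours in formaldehyde, however, histones should be linked to DNA and neighbouring nuclear proteins, so cutting the linkers leaves most fragments tethered where they were. Recovering a reproducible ladder, including its short bands, from the sections fits that picture. I wouldn't hold things up for a separate retention experiment.

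The laser is the step your pilot hasn't included. It damages a narrow margin, but it cuts your sections cleanly, and scattered breaks would add background without creating a new periodicity. Dissected regions will yield less DNA, which is simply a matter of pooling enough from each mouse. Portal tracts and central veins should remain recognisable, since their architecture doesn't depend on intact DNA.

What remains is a modest risk that the zones digest at different rates. Greater trimming of fragment ends shortens every band and can resemble tighter spacing. Because it removes roughly the same amount from each multimer, you can largely cancel it by taking repeat length from the slope of fragment size against band number, omitting the mononucleosome. Five or six bands are enough for that fit.

I would go ahead at the middle dose, microdissect periportal and pericentral regions from the same sections, and compare their slopes as pairs within each mouse. I think you are very likely to get interpretable ladders, whether or not the zones turn out to differ.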